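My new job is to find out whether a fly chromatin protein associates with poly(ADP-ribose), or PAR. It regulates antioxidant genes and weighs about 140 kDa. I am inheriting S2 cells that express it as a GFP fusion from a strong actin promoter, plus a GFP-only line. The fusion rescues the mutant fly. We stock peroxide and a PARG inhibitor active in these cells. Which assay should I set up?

People will ask whether the tag ruins the protein, but the rescue argues against that. I am more interested in its day job, which touches the pathway I would use to make its ligand. Too much of such a protein may leave too little ligand to detect an interaction.

If these cells have strengthened antioxidant defenses, peroxide may yield little PAR, and I would wrongly read an empty co-IP as no association. I cannot tell from gene regulation alone whether that happens.

It does happen with human CHD6, which in excess strongly reduces peroxide-induced PAR despite PARG inhibition. So I will first blot total PAR in both lines, with inhibitor, with and without peroxide, starting at 1 mM for an hour. Preserved induction means I can co-immunoprecipitate. If only the control responds, I will put biotin-PAR on streptavidin beads, rotate 5 µL with 2 mg of untreated extract for two hours at 4°C, wash, and blot for GFP. I will include biotin-only beads, the GFP line and a known PAR binder.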